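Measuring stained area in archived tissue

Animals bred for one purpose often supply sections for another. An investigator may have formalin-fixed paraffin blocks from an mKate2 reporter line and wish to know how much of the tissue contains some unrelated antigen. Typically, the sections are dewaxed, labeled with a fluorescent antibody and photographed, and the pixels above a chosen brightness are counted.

Paraffin processing does not necessarily empty the red channel. mKate2 can remain visible through Texas Red filters without antibodies or antigen retrieval. Its spectrum resembles that of Alexa Fluor 594, so abundant expressing cells can be expected to inflate that dye's area, sometimes severalfold.

How much fluorescence survives has not been measured. Before choosing dyes, compare dewaxed, DAPI-only sections of reporter-positive and matched reporter-negative tissue at identical settings. Place the antibody in another channel, such as Alexa Fluor 647, and confirm that the reporter alone contributes almost no area there.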